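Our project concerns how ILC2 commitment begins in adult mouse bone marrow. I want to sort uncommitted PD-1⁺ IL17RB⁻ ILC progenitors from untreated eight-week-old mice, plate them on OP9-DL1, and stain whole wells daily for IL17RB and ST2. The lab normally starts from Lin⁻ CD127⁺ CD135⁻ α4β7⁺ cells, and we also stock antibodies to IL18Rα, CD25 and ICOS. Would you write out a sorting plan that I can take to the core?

Your lab's usual gate suits this experiment. Requiring α4β7 causes trouble when the target is the late ILC2-committed precursor, because the integrin wanes as IL17RB rises. That stage has to be sorted as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ with α4β7 unrestricted. You are collecting progenitors that have yet to express IL17RB, and they are still α4β7-high.

1. Prepare a cold marrow suspension and stain it, including a viability dye. Make fluorescence-minus-one controls for setting the boundaries.
2. Remove dead cells, doublets and anything bearing CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 or Ter119.
3. Draw your normal CD127⁺ CD135⁻ α4β7⁺ gate.
4. Within it, keep ST2⁻ IL18Rα⁺ cells. Rely on ST2 to remove ILC2s, as a few of them have no CD25.
5. Sort the PD-1⁺ IL17RB⁻ quadrant, using ILC2s in the sample as your positive reference for IL17RB. Take most care over this boundary, because early committed precursors also carry PD-1 and would give your cultures a false head start. IL18Rα cannot separate them, since it lasts until after ST2 is expressed.
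6. Rerun a little of the sorted material, if numbers allow, to document purity on day zero.
7. Plate the rest on OP9-DL1 with IL-7 at 20 ng/ml and SCF at 50 ng/ml, allowing separate wells for each harvest.
8. Stain whole wells as planned, adding CD45 to distinguish progeny from stroma. Score IL17RB and ST2 among all live CD45⁺ cells, and include CD25 and ICOS to recognize emerging ILC2s.

The surface phenotype does not establish the potential of every cell you plate. If you later want to claim that individual progenitors can produce several ILC lineages, add single-cell cultures. For the time course you describe, go ahead with the standard sort.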